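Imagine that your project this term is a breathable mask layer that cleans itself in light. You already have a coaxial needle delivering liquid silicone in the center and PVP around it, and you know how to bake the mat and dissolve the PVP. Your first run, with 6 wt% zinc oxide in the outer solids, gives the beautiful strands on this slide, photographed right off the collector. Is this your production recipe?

You are admiring a temporary mold. Take it away, and silicone that cured beside zinc oxide may fuse into a sheet nobody could breathe through, although barely one percent oxide remains. So change the order: cure, wash, then attach. Give particle-free fibers 24 hours at 100 °C and three ethanol washes. Next, offer them 4–14% of their weight in zinc oxide, at 0.1–0.35 mg/mL in isopropanol, under 365 nm light at 5 mW/cm² for two hours. After rinsing and drying, judge your recipe by how much air gets through.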